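The cross-streak assay exists to find microbes that make antibiotics. Test bacteria are streaked outward from a candidate, and the clearing next to it is scored. Occasionally inhibition appears only farther along the streak. The reason is unknown, but the consequence is that an active candidate gets rejected.

Variant filtering exists to find causal mutations. For heat-sensitive cell lines, it commonly retains only small changes in essential proteins, and so misses the total loss of a protein required only at high temperature. Each procedure treats the best-known form of a positive as the only form.

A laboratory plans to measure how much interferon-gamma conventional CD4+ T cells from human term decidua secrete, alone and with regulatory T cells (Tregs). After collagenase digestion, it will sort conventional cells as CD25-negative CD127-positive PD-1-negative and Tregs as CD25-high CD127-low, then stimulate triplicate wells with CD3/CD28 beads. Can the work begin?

Here too, only the best-known form of each cell is admitted, so other forms cannot contribute. The rejected antibiotic producer has its counterpart in PD-1-high FOXP3-negative cells, which express interferon-gamma and are probably conventional effectors. Omitting them could understate secretion. The missed mutation corresponds to CD127-positive decidual Tregs, whose activity would never be tested.

The gates need a pilot first, particularly as laboratories disagree about them. Define decidual conventional cells as CD25-low/intermediate without regard to PD-1, and Tregs, above a gap, as CD25-high CD26-low without regard to CD127. Blood controls retain CD25/CD127 gating. Compare the old and new Treg gates for purity and recovery using FOXP3 and Helios staining in several donors. Then restain both sorted fractions, and test suppression directly, since it is unproven for CD26-sorted decidual cells.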